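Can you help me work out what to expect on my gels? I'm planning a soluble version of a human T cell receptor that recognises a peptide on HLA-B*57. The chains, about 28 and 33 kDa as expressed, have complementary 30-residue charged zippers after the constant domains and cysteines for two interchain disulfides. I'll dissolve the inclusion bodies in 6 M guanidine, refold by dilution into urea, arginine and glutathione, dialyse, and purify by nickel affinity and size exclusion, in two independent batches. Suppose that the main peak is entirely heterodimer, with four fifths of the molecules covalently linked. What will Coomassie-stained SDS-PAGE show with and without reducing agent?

Without reducing agent, expect one strong band at about 61 kDa, holding roughly 80% of the stain, and two faint bands near 28 and 33 kDa that share the remaining 20%. With reducing agent, the 61 kDa band should disappear, leaving two strong bands near 28 and 33 kDa in equimolar amounts.

Heating in SDS disrupts the zippers and the other noncovalent contacts, so only disulfide-linked chains stay together. The unlinked fifth therefore runs as separate chains, even though it eluted as heterodimer from the column. Reduction breaks the interchain disulfides and separates the rest. The 33 kDa band may look slightly darker because Coomassie staining roughly follows mass.

Apparent sizes may be off by a few kilodaltons, since charged zippers can alter SDS binding. The unreduced free chains may also run slightly faster than their reduced counterparts, because their intrachain disulfides keep them compact. Both batches should give the same pattern.

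Could forcing the chains together produce a receptor that doesn't bind its ligand properly? The zippers sit beyond the constant domains, far from the binding loops, and in any case these bands depend on chain size and linkage, so the prediction holds. Specific binding is a separate measurement with peptide–HLA-B*57.

Load about 3–5 µg per lane to see the faint bands, and leave an empty lane between reduced and unreduced samples so that reducing agent doesn't diffuse across.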